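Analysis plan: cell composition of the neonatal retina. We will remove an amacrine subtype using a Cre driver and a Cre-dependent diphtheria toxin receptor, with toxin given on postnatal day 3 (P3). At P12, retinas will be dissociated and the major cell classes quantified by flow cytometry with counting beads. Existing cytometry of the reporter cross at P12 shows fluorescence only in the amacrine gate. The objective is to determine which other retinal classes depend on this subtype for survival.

Populations at risk will be defined at P3, before any loss is interpreted. The P12 profile is insufficient because recombined cells can stop fluorescing detectably, and low receptor levels permit killing. We will examine P3 reporter retinas by cytometry and in sections, against Cre-negative tissue. Even dim populations will be listed as possible direct targets, although label alone does not establish ablation.

Retinas will also be collected on each day from P3 to P12 and stained for dying cells and microglial accumulation. Unintended death can crest five or six days after dosing and then disappear. Evidence for that interval is limited and comes from brain, so no day will be skipped.

For every class, survival will be 100 × absolute count in ablated retinas / absolute count in toxin-treated Cre-negative littermates. Only classes unlabeled at P3 will qualify as specificity controls.

If another population is labeled, a phenotype will be assigned to amacrine loss only when removing the subtype without this driver reproduces it and removing the other population alone does not.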